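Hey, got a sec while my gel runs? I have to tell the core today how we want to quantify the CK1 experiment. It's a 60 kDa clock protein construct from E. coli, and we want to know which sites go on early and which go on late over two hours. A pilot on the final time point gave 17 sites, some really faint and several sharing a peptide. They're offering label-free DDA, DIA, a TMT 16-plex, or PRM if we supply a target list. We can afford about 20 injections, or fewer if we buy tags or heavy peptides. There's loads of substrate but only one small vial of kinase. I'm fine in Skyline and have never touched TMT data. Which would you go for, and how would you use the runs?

I'd go for PRM. You have the targets and know Skyline, and fragment ions help distinguish sites sharing a peptide. Skip TMT and heavy peptides.

Run two reactions, sampling each at 0, 2, 5, 10, 20, 45 and 120 minutes into 8 M urea with EDTA. That's 14 injections and little kinase. Spend two more on DDA of pooled time points first, since your endpoint pilot may have missed early, singly phosphorylated forms. Use three for separate 120 minute no-kinase controls with ATP, processed identically and injected first, and keep one for a blank or repeat. Even E. coli protein can give faint, sporadic phosphosites without kinase. Not every prep does, so check yours and count only sites that rise reproducibly above these controls.

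Target each phosphoform and its unmodified partner, skip enrichment, and normalise to substrate peptides that never get phosphorylated. Compare half-rise times, because raw intensities aren't comparable between peptides. A falling single form often means it's gaining another phosphate.

If the list is too long to schedule, use DIA.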